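When a response is driven harder than it needs to be, you can weaken the drive and see nothing change. Take courtship. Certain hybrid male flies refuse females of one parent species, even when given a chromosome segment that shifts their preference. Several cues probably each suffice for refusal. Offer them hybrid females, which are less off-putting, and the shift appears. The informative test is the one that could go either way.

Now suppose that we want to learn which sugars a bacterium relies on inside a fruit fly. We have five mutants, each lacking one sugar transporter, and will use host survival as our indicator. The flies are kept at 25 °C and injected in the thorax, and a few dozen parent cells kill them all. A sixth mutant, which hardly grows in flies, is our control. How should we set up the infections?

Notice that we again have an outcome with no room to become more complete, so a moderate change behind it may never surface. A dose that kills everyone is our unacceptable female. A mutant that feeds somewhat poorly probably still wins, and we would cross a useful sugar off the list.

Remember that 30 cells can be a saturating dose, hiding a defect that shows at 10. Catching the sixth mutant tells us nothing about catching subtler ones. Our milder test comes from dilution, so step the parent down threefold at a time until one fly in ten or twenty survives. Don't go blindly lower, since at an average of three cells, 5% of flies receive none. Before dismissing any transporter, compare every strain at that nearly lethal dose and at triple it, with over 50 flies per group, plate-checked inocula and four days of observation.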